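An embryologist injecting Smad6 RNA into sea urchin eggs would naturally expect to inhibit only BMP, a signal that patterns the body. Slightly above the selective dose, however, Smad6 also suppresses a second signal, Nodal, probably because their machinery is related. BMP gets credit for both jobs.

Lake ecologists risk the reverse mistake. They suppress methane-making microbes with BES and measure how much gas goes missing. But BES can stimulate methane production too, possibly through photosynthetic bacteria, concealing the loss. In each field, two effects arrive as one result.

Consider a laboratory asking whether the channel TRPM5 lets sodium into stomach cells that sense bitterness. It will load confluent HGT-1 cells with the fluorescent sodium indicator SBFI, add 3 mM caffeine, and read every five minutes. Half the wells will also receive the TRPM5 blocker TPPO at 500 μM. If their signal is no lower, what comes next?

Everything here rests on the difference made by a single inhibitor. A side effect inflates that difference if it runs with the intended effect, and shrinks, erases or reverses it if it runs the other way. TPPO happens to resemble the lake case. By itself it lifts the signal about as far as caffeine, and the mixture goes roughly twice as far, possibly through other channels. The laboratory could abandon a channel whose silencing removes most of the caffeine response.

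The next experiment should be that silencing, because the alternative drugs have faults too. Nicotine lowers resting sodium, while 9-phenanthrol, which blocks the sister channel TRPM4, interferes optically with SBFI. Knock down each channel separately, confirm the loss of its RNA, and include mock and non-targeting controls. Then compare caffeine with vehicle in every group at 30 minutes, across at least four independent experiments.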